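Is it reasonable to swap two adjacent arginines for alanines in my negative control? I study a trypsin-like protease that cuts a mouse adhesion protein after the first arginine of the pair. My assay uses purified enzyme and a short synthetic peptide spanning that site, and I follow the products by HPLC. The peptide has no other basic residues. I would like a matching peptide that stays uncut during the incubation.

Yes, replace both. Double substitutions become risky when the protein must still function in a knock-in animal, where they can produce something close to a null. There you would begin with one glutamine at the mapped arginine and compare the animals with substrate and protease knockouts. Your control is a short peptide in a tube, with no biological function to lose, and a remaining arginine would just offer the enzyme another place to cut. Order the double alanine version, incubate it alongside the original, and confirm that its peak stays intact.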